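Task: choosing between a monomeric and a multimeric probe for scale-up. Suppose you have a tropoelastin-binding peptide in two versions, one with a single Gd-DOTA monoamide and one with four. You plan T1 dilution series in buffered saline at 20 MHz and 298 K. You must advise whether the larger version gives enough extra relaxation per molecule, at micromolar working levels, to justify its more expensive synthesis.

The single-chelate probe's r1 roughly doubles from 20 µM to 2 mM, while the four-chelate probe's stays steady. Their ranking per Gd reverses, so fitted slopes undersell the multimer for dilute use.

Calculate r1 = [1/T1(sample) − 1/T1(buffer)]/c, in seconds and mM Gd, at 0.02, 0.2 and 2 mM, with a Gd-DOTA control.

If the control drifts too, recheck blanks and dilutions. If everything is flat, use slopes. If only the monomer rises, report values by concentration, multiply each by its probe's Gd count, and decide using those nearest your working level, confirmed under the intended imaging conditions.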